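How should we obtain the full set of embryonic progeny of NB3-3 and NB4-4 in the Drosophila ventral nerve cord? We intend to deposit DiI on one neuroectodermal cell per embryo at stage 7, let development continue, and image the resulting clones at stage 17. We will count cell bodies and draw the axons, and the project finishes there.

Start from how a cell becomes marked. Heat-shock Flybow requires recombination, and a stage 5–8 shock undersamples six late-delaminating neuroblasts, including these two, while usually missing early neuroblasts' first-born cells. Such experiments need another cohort at stage 11 to obtain the late lineages.

Here, dye enters the precursor's membrane directly, before delamination. Every daughter inherits labelled membrane, so the clone includes the first-born cells however late the neuroblast delaminates. Nothing needs tracing into the late larva. Therefore label as planned, identify clones by position and projections, and count them as complete.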